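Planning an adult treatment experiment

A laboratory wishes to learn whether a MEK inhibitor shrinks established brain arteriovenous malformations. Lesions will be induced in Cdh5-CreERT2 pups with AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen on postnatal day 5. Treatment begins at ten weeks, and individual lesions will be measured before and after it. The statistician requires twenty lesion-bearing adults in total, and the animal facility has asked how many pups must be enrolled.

Enrolment depends on vector dose, which should follow from the intended lesion count: mean lesions ≈ genome copies/(1.6×10⁷). Use about 3×10⁷ copies for roughly two lesions and adult survival. A seemingly modest 1×10⁹, scaled down from gene-delivery practice, produces nearly 60 and can kill mice before treatment begins. Because this relation is only approximate, pilot each lot at 1×10⁷, 3×10⁷ and 1×10⁸. If 85% of brains carry lesions and 80% of mice survive, enrol at least 20/(0.85 × 0.80), or 30 Cre-positive pups, plus a margin.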